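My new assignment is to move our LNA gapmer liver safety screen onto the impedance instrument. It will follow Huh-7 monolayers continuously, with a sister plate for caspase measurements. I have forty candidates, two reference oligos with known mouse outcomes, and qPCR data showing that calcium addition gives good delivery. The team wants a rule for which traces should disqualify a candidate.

The usual choice would be growth medium plus calcium, but its glucose could hide what I'm looking for. Hepatoma cells can keep growing by glycolysis despite injured mitochondria, so a hepatotoxic gapmer might leave a nearly normal trace. On galactose they must respire, and cell death and caspase activation should be much plainer.

I'll therefore use DMEM without glucose, adding 10 mM galactose, 10% FBS and 9 mM CaCl₂, and keep a parallel glucose arm. Doses will reach 2–3 µM, and recordings will last two to five days. A flat first day means little.

Because the sugar alters growth, I'll divide background-corrected signals by those of oligo-free wells with matching sugar and calcium. My rule will flag dose-dependent loss in galactose, with cutoffs set from hepatotoxic and tolerated references. Those must separate, and untreated monolayers must stay healthy.

Impedance also reflects shape and adhesion, so I'll confirm death with propidium iodide. Predictive accuracy for gapmers is unestablished, so I want more compounds with mouse outcomes before fixing the rule.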